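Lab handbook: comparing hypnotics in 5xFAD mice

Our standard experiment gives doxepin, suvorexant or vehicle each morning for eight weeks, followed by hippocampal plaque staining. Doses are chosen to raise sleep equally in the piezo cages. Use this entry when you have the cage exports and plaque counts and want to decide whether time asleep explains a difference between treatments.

1. Record EEG/EMG alongside piezo in a subset under every treatment, at study doses and times, because piezo can mistake sedation for sleep.
2. Calculate piezo minus EEG sleep by treatment and lighting phase. Doxepin may inflate this error more, so subtracting vehicle values is insufficient.
3. Compare the drugs on EEG total and NREM sleep. Require confidence intervals that exclude substantial differences relative to the gain, since nonsignificance does not establish equality.
4. Until that holds, do not rule out duration, because one group may really sleep longer.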